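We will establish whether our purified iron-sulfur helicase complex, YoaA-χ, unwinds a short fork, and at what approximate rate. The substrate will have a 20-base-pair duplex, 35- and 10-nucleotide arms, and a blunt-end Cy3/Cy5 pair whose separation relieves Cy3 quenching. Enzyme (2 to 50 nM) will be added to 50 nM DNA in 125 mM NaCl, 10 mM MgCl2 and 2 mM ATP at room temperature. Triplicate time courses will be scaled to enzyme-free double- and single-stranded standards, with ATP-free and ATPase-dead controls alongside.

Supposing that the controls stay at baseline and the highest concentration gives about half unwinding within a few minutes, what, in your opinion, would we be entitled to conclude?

I'll follow the Cy3 strand, which starts out paired and quenched by Cy5. When the enzyme loads on the long arm, could its iron-sulfur cluster dim the dye? Such clusters do quench nearby fluorophores, but the dyes sit roughly 7 nm from the junction, and there is at most one enzyme per fork. The flat ATP-free and ATPase-dead controls also argue against an appreciable binding artefact. Enzyme lingering on the released strand could dim it somewhat, but that would understate unwinding, and it would have to remove about half the signal to shift my estimate twofold. That seems unlikely.

Next, the duplex opens. Partly opened forks that snap shut contribute little, since the dyes are at the far end. Fully released strands can also find partners again, and at tens of nanomolar in this salt and magnesium, that could take roughly tens of seconds to minutes. Half unwinding may therefore reflect a balance with reannealing, so I would take the rate from the initial slope, when little free strand exists. Finally, the standards convert brightness to fraction separated, while the baseline controls make nuclease cleavage or a contaminating helicase implausible.

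I would conclude that YoaA-χ unwinds this fork in a reaction requiring its own ATPase activity. At 50 nM enzyme, about 25 nM DNA opens in a few minutes, giving a net rate of roughly 5 to 10 nM per minute, or 0.1 to 0.2 forks per complex per minute. That is an apparent rate under these conditions and does not measure translocation speed.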